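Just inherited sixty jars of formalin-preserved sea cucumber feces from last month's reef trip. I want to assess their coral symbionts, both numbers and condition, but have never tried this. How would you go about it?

I'd count them in a hemocytometer and score condition with trypan blue. Formalin rules out culturing and photosynthesis measurements, but symbionts fixed alive in 10% formalin can still exclude this dye, while already dead cells turn blue even if they look intact.

1. Get the collection records, including formalin strength, keep the jars cool and dark, and practice on three. Handle formalin in a fume hood and collect the washings as waste.
2. Mix each jar and take about 1 g of solids, including the settled fines.
3. Vortex briefly in 5 mL of filtered seawater, let the sand settle for ten seconds, and pour through 50 µm mesh. Repeat three times and pool, checking a further wash for missed cells.
4. Spin at 1,000 g for five minutes and resuspend in 1 mL. Rinse, dry and weigh all the leftover sediment to get cells per gram.
5. Mix three parts suspension with two parts 0.4% trypan blue and wait five minutes. Count at least four chambers at 400×, aiming for 100 cells, and correct for the dye dilution. Look for spheres about 6 to 12 µm across, often with a visible pyrenoid. Fixed coral symbionts make a useful reference against diatoms.
6. Score cells blind as brown or blue, note dividing, degraded or empty ones, and photograph examples. Brown/(brown + blue) estimates the fraction alive at fixation.

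Pigment fades in storage and the staining difference may too, so fix healthy and heat-killed symbionts now, then process them like your samples after similar storage. If they don't separate, rely on structure.

If grit hides the cells, try chlorophyll fluorescence or Percoll separation. Report them as Symbiodiniaceae-like cells, since free-living relatives look identical, and ask whether anyone collected nearby sediment for comparison.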